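Most clusters of beta CaMKII, I read today, remain in the liquid after a spin that pellets the enzyme's alpha form. They're probably smaller or more loosely packed. Without an ultracentrifuge, I'd have said beta doesn't cluster.

I also read about embryonic neurons on stripes of guidance protein. One population avoids the standard stripes, while another seems to ignore them, yet collects on stripes five times as concentrated. Each time, a difference of degree passes for a missing ability.

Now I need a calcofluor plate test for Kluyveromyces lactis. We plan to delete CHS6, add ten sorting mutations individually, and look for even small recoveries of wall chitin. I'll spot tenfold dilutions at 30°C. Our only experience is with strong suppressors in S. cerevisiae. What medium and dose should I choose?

I'd be seeking small effects with conditions learned on large ones, and whatever misses the threshold will resemble the negative control. Our familiar YPD with 50 µg/mL is the gentle spin or standard stripe, and slight recoveries are the beta clusters. I suspect I'd discard them, though I can't know that for K. lactis.

Both readings suggest pushing harder, but here the comparison breaks. In S. cerevisiae, YPD with 100 µg/mL can inhibit trafficking mutants whose chitin hasn't risen. What helps there, on limited evidence, is synthetic complete medium at 50 µg/mL, probably because it increases chitin production.

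I'll start with that, including 70 mM potassium phosphate at pH 7.0, since the dye precipitates in unbuffered synthetic medium. Alongside it I'll run YPD at the same dose and dye-free versions of both. Then I'll measure chitin in the parent and in sensitive and resistant mutants. I'll adopt the lowest dose that picks out modest increases while sparing strains with none.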